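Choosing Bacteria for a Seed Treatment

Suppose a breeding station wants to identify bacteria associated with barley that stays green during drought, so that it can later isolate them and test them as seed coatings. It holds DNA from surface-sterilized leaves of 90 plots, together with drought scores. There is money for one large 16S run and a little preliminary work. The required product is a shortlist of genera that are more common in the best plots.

A useful shortlist requires enough bacterial reads from every plot. Leaf DNA is overwhelmingly plant DNA, and general primers also amplify chloroplast and mitochondrial rRNA genes. These can take nearly all the reads, making real residents appear absent.

1. Run a pilot, since this decides everything else. Amplify V5–V7 with chloroplast-discriminating 799F/1193R, excise the bacterial band away from the longer mitochondrial product, and sequence it. Outcomes are inconsistent across labs and tissues, ranging from negligible host content to above 90%. A gel cannot settle the matter, because chloroplast and bacterial products are similar in length.

2. Calculate f = bacterial reads / total reads, and note which organelles contribute. If host reads are scarce, go to step 8.

3. Obtain those organelles' small-subunit rRNA sequences, from your own cultivar if necessary. Align them with the primers and diverse bacteria, including expected residents.

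4. Design blockers that match the host perfectly and bacteria poorly, with melting temperatures above the primers' and 3′ C3 spacers to stop extension. They need not overlap a primer site. A mitochondrial blocker alone can suffice in wheat leaves, whereas galls may need both organelles blocked and can gain around twentyfold.

5. Add the blockers to the first PCR, using a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA. Start with a five- to tenfold excess over primer, then adjust concentration and annealing temperature together.

6. Bead-clean, size-select the bacterial band, and index.

7. Sequence about three extracts with and without blockers, alongside a blank, and recalculate f. Evidence on bias is thin, so compare the pairs at equal depth using weighted UniFrac and PERMANOVA, and look for missing taxa.

8. Find the bacterial depth D where rarefaction curves flatten. Budget at least D/f quality-filtered reads per sample, using the lowest f. If D is 10,000 and f is 0.20, allow 50,000.

Keep one region and protocol for all plots, because changing primers can itself reorder the shortlist.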